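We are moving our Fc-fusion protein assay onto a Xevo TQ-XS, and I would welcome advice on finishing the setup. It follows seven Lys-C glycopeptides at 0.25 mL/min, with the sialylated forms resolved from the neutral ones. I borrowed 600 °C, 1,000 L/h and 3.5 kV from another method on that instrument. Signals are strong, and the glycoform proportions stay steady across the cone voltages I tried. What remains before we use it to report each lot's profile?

Glycopeptides can shed sialic acid during spraying and drying, so their proportions can be equally wrong at every cone voltage. The evidence comes from one backbone on the TQ-S, but your instrument has a similar source and StepWave optics, so test it directly.

At a sialylated parent's retention time, integrate its area P and the area D in the channel for one fewer sialic acid. The native smaller form elutes elsewhere, so F = D/(D + P) tracks fragmentation.

Next, run all eight combinations of 350 and 600 °C, 400 and 1,000 L/h, and 2.5 and 3.5 kV in random order, with repeated center points. Fit both F and P, including interactions. Expect heat and gas to matter most, and capillary voltage less. Choose conditions with minimal F and enough signal for your rarest glycoform. Your LC flow may require more than the lowest gas setting, but remeasure F whenever you raise it.

If cone and offset leave F unchanged, tune them for sensitivity. Finally, correct residual response differences against released-glycan HILIC with fluorescence detection, and validate on separate lots.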